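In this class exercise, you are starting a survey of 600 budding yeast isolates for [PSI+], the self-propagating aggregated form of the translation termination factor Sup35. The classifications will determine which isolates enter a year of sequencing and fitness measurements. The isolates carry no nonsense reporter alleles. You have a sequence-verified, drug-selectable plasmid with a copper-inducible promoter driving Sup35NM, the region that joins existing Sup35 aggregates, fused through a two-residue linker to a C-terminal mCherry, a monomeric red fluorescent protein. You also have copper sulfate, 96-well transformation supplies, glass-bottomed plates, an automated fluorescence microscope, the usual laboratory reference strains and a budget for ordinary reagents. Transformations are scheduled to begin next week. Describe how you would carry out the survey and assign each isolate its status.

My first thought is to transform, induce briefly, and call foci [PSI+] and diffuse fluorescence [psi-]. With a year of work depending on those calls, I need to consider how each could mislead me.

Overproduced Sup35NM can create aggregates, especially in [PIN+] cells. That mainly takes strong, prolonged expression, so a short induction should limit it. Copper handling varies among isolates, but I can compare cells of similar brightness and leave dim ones unscored. Neither problem defeats the survey.

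Does bright, diffuse fluorescence really mean no prion? Only if the mCherry I see is attached to Sup35NM that can join aggregates. Being monomeric makes mCherry unlikely to cause clumps, but says nothing about that. The two-residue linker might hinder incorporation, although the flexible M region already provides spacing, which makes me doubt it. Cleavage worries me more. I know that red fluorescent fusions can yield free, stable fluorophore in cells, and NM is largely disordered and exposed to proteases. Free mCherry could swamp the foci, making true positives look like convincing negatives. Sequence verification cannot exclude this, and because I expect [PSI+] to be rare, an almost entirely negative survey would raise no suspicion.

I can't say this construct fails, but the risk justifies a few days now. Before transforming the collection, I'll test this exact plasmid in weak and strong [PSI+] references and a [psi-] [PIN+] reference, looking for an induction that gives foci only in the positives. If the positives stay diffuse, I'll switch to a conventional Sup35NM-GFP fusion and delay until it passes.

Then I'll transform in plates, select with the drug, induce for a few hours and image replicate transformants alongside those references. Reproducible foci in many cells will mark a candidate, adequate diffuse signal will mean [psi-], and poor expression will mean unresolved. Since foci could still be induced by the reporter in unfamiliar backgrounds, a candidate becomes [PSI+] only when its untransformed parent shows detergent-resistant Sup35 polymers on an agarose gel immunoblot.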